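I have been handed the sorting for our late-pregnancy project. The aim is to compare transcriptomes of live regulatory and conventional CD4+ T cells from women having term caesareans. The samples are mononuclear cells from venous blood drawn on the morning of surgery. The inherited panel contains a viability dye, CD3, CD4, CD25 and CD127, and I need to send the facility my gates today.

In decidua, some Tregs express CD127, which is the reason for sorting them as CD25-high CD26-low and keeping a broad conventional gate that includes PD-1-high probable effectors. Results with that approach vary among labs, so anyone using it should check it against FOXP3 and Helios.

My cells come from blood, however, where CD127 separates the populations well. I will send the usual gates: CD25-high CD127-low for Tregs and CD25-low CD127-positive for conventional cells. The panel stays as it is, and I will run my routine post-sort purity check.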